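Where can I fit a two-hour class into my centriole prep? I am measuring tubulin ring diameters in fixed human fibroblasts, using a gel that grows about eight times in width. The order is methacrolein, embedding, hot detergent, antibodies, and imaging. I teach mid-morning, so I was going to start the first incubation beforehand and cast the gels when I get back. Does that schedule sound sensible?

Best answer: Start after class, because that first incubation should last only 7–10 minutes. Use 0.1% (v/v) methacrolein at 37 °C, stay beside it, and move straight into two or three PBS washes of 5 minutes apiece. Then cast the gels.

Extra time makes centrioles resist swelling, most likely through overfixation. Overrunning to 20 minutes takes around 15% off the rings, and several hours takes off about a third. A ruler on the gel won't warn you, since the gel still reaches full size. Don't rush to 3 minutes either, as insufficient anchoring also reduces the diameter.

The times between 20 minutes and 3 hours are poorly characterized, so you cannot reliably correct a long soak afterwards. Even with the short one, test your first prep. Average about 20 end-on rings at a matching depth along the centriole and divide by an independently measured native diameter for your label. With a native ring near 200 nm and an eightfold gel, you should see about 1,600 nm, giving a ratio of eight.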